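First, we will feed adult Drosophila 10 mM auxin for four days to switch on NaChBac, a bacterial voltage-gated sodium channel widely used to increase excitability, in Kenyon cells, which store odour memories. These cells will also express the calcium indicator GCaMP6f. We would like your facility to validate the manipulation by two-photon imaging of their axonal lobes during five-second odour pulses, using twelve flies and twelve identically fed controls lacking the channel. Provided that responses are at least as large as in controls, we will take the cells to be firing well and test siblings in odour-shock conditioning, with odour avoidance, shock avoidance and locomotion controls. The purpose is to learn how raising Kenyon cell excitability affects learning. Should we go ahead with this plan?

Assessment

Four days of auxin could itself alter the flies' physiology, but the controls eat the same food, so that should largely cancel. GCaMP6f buffers calcium, though it does so in both groups. Sluggishness or poor shock sensing could masquerade as bad memory, and the behavioural controls cover both. I am less comfortable with what happens between the channel opening and the lobes brightening.

NaChBac activates at fairly negative voltages and inactivates over hundreds of milliseconds, whereas a native spike lasts a few milliseconds. An odour input could therefore trigger a long plateau. The fly's own sodium channel, Para, needs repolarisation to recover from inactivation, so during that plateau the cell could fire once and then stall. Four days also gives the neurons time to compensate by reducing their native sodium current. Either way, adding the channel could leave them producing fewer spikes.

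Would the imaging reveal that? Voltage-gated calcium channels respond to depolarisation whether or not it consists of spikes. A 300-millisecond plateau lasts as long as a hundred 3-millisecond spikes, and Kenyon cells normally answer an odour with only a handful. Even with much weaker calcium entry per millisecond, the plateau could give an equal or larger signal. Averaging across a lobe also hides whether a few cells respond strongly or many respond abnormally. Healthy firing and failed firing could thus both pass the criterion, and more flies would not separate them. A learning deficit might then be blamed on increased excitability when spiking had actually fallen.

I would not go ahead with imaging as the sole validation. I am confident that it cannot establish good firing, though less sure that firing will actually fail. Before conditioning, make whole-cell current-clamp recordings from Kenyon cells in both groups after the same four-day feeding, counting spikes and looking for plateaus during current steps and odour pulses. Describe the manipulation as raising excitability only if those recordings show more spikes for the same input.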